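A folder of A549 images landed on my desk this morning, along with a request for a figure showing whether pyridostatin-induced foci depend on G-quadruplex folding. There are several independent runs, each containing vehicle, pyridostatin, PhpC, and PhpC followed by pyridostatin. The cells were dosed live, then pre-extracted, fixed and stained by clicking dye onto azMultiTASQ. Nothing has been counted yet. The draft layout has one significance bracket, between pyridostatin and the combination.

That bracket assumes that both bars share a starting point, and I doubt they do. This is the preparation in which PhpC alone can push counts upward, roughly one and a half times in nuclei and much further outside them. I could get two equally tall bars and overlook real suppression. The effect is only tentatively established, so I'll begin by plotting PhpC over vehicle, P/V.

For counting, I need one threshold setting per run, nucleoli excluded, and the two compartments kept apart. Faint cells may need manual outlines.

The main panel should pair L/V, the ligand's rise over vehicle, with PL/P, its rise over PhpC alone. Each run's means give me one R = (PL/P)/(L/V), and a test of log R against zero replaces the bracket. I'll claim suppression only if L/V is well above one and R is reliably below one.

Before writing the legend, I'll make sure that PL − P is smaller than L − V and that crowding hasn't capped the counts. Merely finding no significant gap between PL and P would not settle it.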